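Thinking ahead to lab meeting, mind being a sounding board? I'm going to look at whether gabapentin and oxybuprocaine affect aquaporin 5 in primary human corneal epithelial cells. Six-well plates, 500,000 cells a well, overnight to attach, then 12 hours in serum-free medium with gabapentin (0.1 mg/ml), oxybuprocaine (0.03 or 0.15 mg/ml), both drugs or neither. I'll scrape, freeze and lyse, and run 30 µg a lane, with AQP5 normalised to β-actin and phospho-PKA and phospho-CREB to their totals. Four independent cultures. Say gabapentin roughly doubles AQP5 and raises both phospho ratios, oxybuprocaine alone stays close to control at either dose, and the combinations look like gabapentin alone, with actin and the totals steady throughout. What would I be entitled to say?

You could say that gabapentin roughly doubles AQP5 protein and increases PKA and CREB phosphorylation in these cells, and that oxybuprocaine at either dose neither changes those readouts appreciably nor blunts the response.

I wondered about toxicity over twelve hours, but it fits this pattern poorly. The anaesthetic is the likelier drug to harm cells, yet a fivefold dose range leaves your readouts unmoved, alone or in combination. Gabapentin at roughly 0.6 mM is unlikely to kill many cells, and a selective doubling against steady actin and totals doesn't look like general damage. With four independent cultures, I'd present it as an increase in AQP5 accompanied by, and possibly mediated by, PKA–CREB activation.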